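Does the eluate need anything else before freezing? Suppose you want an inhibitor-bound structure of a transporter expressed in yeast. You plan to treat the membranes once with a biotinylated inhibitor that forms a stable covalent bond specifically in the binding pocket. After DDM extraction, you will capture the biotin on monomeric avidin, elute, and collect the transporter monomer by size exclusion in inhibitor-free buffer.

No further inhibitor is needed. Empty sites are a concern with noncovalent reserpine supplied only while extracting truncated VMAT2 from Pichia. Some of that protein purifies unoccupied in a host oxidase complex, which calls for dosing after purification and, as labs' findings vary, an occupancy check.

Your inhibitor is covalently attached and carries the purification handle. Unlabeled transporter passes through the avidin column, and captured transporter cannot lose its drug in the washes. Concentrate the monomer peak and freeze your grids as planned.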